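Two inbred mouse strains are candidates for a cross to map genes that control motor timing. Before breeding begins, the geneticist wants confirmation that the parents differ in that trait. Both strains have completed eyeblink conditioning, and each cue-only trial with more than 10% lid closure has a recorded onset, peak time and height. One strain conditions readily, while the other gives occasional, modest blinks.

Let a mouse produce a learned blink with probability p. On the remaining trials, let a small chance movement exceed 10% closure with probability q. The proportion of scored events due to chance is then

`f = (1 − p)q / [p + (1 − p)q]`.

For illustration, take q = 0.1. Then f is about 2% when p = 0.8, but nearly 30% when p = 0.2. Chance events have no preferred time, so mean onset and mean peak each move roughly that fraction of the way toward the middle of the scoring window. Strains with identical timing can thus have different raw latencies, and the cross could end up mapping learning ability.

Because chance events are low in height, holding height constant removes much of their influence. Inspect height against latency for both strains, checking that their heights overlap. Then make each trial's height a covariate in the main onset and peak models:

`latency ~ strain + height + factor(session) + (1|mouse) + (1|mouse:session)`

Breeding is better justified if the strain effect holds here and under a higher cutoff selected blind to strain. Keep the unadjusted estimate in view, since a gene could affect both height and timing.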